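Widefield calcium imaging is meant to report brain activity through a mouse's cleared skull. However, blood absorbs some of the light, and running can produce a brightening unrelated to calcium, possibly because overlying vessels narrow. Mice with a calcium-insensitive label can show it too.

Fluorescence is also used to follow crosslinking in gels of silk and tissue matrix. Adding peroxidase and peroxide dims the matrix's own glow, perhaps by oxidising it, so crosslinking is underestimated. In both cases, the specimen makes its own changing contribution to the measured light.

Consider a booking request of this kind.

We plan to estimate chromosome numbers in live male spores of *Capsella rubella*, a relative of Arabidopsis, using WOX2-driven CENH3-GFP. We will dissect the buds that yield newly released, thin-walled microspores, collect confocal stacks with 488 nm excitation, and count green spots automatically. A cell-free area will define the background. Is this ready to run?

The request assumes that only the label contributes spots, and a cell-free area cannot test that. Like blood or matrix, the spore's own contents could enter the measurement and change with time. Arabidopsis meiocytes, tetrads and young microspores can carry a green autofluorescent dot without any transgene, losing it at the mid-uninucleate stage. If *Capsella* does likewise, the software will add a false centromere. If WOX2 also starts late, that may be the only spot counted.

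We would ask for a pilot session, since results are mixed even in Arabidopsis and another species needs its own calibration. Bring reporter and nontransgenic buds spanning meiosis to pollen, and image them at identical settings. Look first at late uninucleate microspores, the Arabidopsis stage with visible WOX2 labelling and one decondensed nucleus. Proceed when control spores are free of dots and reporter dots are clear. Then count enlarged, vacuolate spores through the whole nucleus, excluding dividing cells with doublets.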